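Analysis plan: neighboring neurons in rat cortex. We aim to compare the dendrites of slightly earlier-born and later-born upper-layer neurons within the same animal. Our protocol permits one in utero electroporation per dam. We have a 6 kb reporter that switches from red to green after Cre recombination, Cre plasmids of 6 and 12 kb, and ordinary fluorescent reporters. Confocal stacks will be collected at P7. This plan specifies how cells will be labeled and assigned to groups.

We will pair the switchable reporter with the 12 kb Cre plasmid and expect green cells to be enriched for later-born, superficial neurons. Reasoning that scarce Cre dilutes out and marks the earliest neurons would reverse the groups. Larger DNA appears to stay near the ventricular surface, whose progenitors produce later neurons. Smaller DNA also reaches older, departing cells, which settle deeper and should stay red.

Preparation. Stocks will be handled cold and run uncut on a gel, because relaxed DNA may also penetrate poorly. Total DNA will not exceed about 4 µg/µL.

Titration. We will start with 2 µg/µL reporter and 15–25 ng/µL Cre, comparing doses between hemispheres until color counts are about equal. Each new Cre stock will be titrated again. Doses near 150 ng/µL can abolish red and dim green.

Measurement. We will record each soma's distance from the pia and calculate mean red depth minus mean green depth for each brain. These differences, predicted to be positive, will be tested against zero with animals as replicates. Absolute depths will not be compared across brains, because embryo age and field strength vary.

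Controls. Two ordinary reporters matched in length and supercoiling should co-express without an offset. An unequal pair will be tested in both fluorophore assignments, since deeper cells tend to be dimmer. The deep fringe should follow the shorter plasmid. These pairs will be equimolar, with mass concentration proportional to length, which equalizes copies but leaves the mobility bias.

Limits. In mouse, expect overlapping bands offset by a few tens of micrometers. That evidence is thin, penetration is inferred from expression, and length is better supported than supercoiling. No formula predicts the offset, so a rat pilot must establish it before dendrites are traced. Color will indicate enrichment for a cohort and will not date individual cells.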